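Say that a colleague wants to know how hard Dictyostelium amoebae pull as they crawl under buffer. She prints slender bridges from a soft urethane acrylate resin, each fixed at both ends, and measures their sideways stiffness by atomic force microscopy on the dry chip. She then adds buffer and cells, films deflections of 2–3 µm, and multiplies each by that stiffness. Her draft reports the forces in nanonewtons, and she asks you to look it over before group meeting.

The draft assumes that a bridge is equally stiff in air and in buffer, and that can fail for printed elastomers. Slender, etched IP-PDMS beams measure about sixfold softer when immersed. Whether her resin does anything similar is unknown, but any such change would carry straight into every force. A calculation would not settle it, since models of printed beams can miss the wet stiffness severalfold.

She should measure the same few bridges dry and then in buffer, as follows.

1. Print them along the edge of a chip and process them exactly as for the amoebae. Stand the chip at 90° so that the probe loads them in the direction the cells pull.
2. Fit a tipless cantilever with a stiffness k_c within a factor of three of the bridge's. Calibrate it afresh in each environment, changing to a softer one if needed.
3. In air, take slow curves of force against piezo travel on the rigid chip and at each bridge's midpoint. Begin with a 1.2–2 nN setpoint and 3–8 µm of travel.
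4. Do the same in buffer, raising the load until the bridge moves 3–4 µm. Repeat at the assay temperature over the duration of a recording.
5. For each condition, find S, the rigid slope divided by the bridge slope. The stiffness is k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt.

If the two stiffnesses agree, her dry calibration needs no correction. If they differ, she should use the one from buffer.

With a straight wet curve, a central deflection δ gives F = kδ. An amoeba pulling at a fraction ξ of the span needs F = kδ/[64ξ³(1 − ξ)³], with δ taken at the cell. If the curve bends, she should read midpoint forces directly from it. She should make this comparison first and present the forces that it supports.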